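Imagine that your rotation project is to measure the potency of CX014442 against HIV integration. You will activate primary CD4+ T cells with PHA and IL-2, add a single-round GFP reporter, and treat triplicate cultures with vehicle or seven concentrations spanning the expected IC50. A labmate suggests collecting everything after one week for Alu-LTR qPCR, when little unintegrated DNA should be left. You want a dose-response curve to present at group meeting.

Integrated copies per cell in such cultures fall sharply between days 3 and 7 without drug, but remain stable with CX014442 above its IC50.

**1. What would the suggested schedule do to your curve?**

It would flatten it. Each treated value is divided by vehicle, and by day 7 that denominator has shrunk while the high-dose values have not. The drug therefore looks weaker than on day 3, even with an integration-specific assay. Switching to imaging would not help, since it also counts unintegrated DNA and its day 7 counts can rise with dose.

**2. What should you measure instead?**

Set up enough cultures to harvest triplicates on both day 3 and day 7. Run nested Alu-LTR qPCR, including uninfected cells and a control without Alu primers to estimate background. Subtract that background and normalize to the single-copy gene CCR5. For each day, calculate percent inhibition as 100 × (1 − treated/vehicle), using that day's vehicle, and present both curves. The day 3 values are your working estimate of integration, although nobody has established which day is more accurate.

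**3. How do you judge whether the late harvest is usable?**

Divide day 7 copies by day 3 copies for vehicle and all seven concentrations. Include the highest, because copies still fall below the IC50 and low doses alone could look reassuring.

A ratio that changes with dose shows that timing matters, but does not identify the mechanism. The likely explanation is that expressing cells are outgrown, while the drug quiets the remaining proviruses and lets their host cells keep pace. Alternatively, unintegrated DNA could inflate early values while integration after washout sustains treated ones.

Signals near background leave the comparison open. With clear signals and similar ratios, either day will do, because the shared loss cancels. If the ratios differ, present the day 3 curve as your estimate of potency.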